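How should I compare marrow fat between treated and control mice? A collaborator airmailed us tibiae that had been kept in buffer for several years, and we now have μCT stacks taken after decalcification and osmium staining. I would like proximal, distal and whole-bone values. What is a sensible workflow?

Most people would threshold everything and trust any bone with good distal staining. However, the proximal cortex may have ruptured and released marrow. That leaves distal fat looking normal while depressing proximal and total values, sometimes enough to erase a treatment difference.

First score each stack, blinded, for a split wall with absent or escaping marrow in cross-section. Use only intact bones for your main proximal and total analysis. The link to storage and flying rests on limited evidence, so check your own material by comparing ruptured against intact bones per region, within sex and treatment. Retain undamaged distal regions if their values agree.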